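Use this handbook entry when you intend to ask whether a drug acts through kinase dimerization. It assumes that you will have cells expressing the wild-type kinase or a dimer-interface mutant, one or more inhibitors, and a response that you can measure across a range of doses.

1. Measure every inhibitor's affinity for both proteins, for example by tracer displacement. Interface mutations can impair drug binding, which can shrink a response regardless of dimers.

2. Assay dimerization in cells at the doses used for your response. Some drugs still pair up interface mutants, making the comparison inconclusive.

3. Attribute a lost response to lost dimerization only when binding is preserved and induced dimers are absent, since only then has the mutant separated the two. Without both findings, record the response and leave the requirement open.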